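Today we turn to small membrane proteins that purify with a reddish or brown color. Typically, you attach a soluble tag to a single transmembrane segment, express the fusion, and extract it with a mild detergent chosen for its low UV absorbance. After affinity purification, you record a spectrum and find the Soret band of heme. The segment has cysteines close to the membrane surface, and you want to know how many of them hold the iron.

A specialist would notice that the detergent was picked to suit the spectrophotometer, and nobody asked whether it suits the binding site. A detergent can break an iron–cysteine bond and still leave you with colored protein and a respectable spectrum. You then count too few ligands.

So begin with two preparations from the same membranes. Make one in fresh Triton X-100, at 1% to dissolve them and 0.1% afterward. Make the other in dodecyl maltoside, at 2% and then 0.2%. Triton costs you the protein reading at 280 nm, but you can measure protein another way.

With the proper buffer subtracted, look for twin peaks around 370 and 450 nm, which suggest two thiolates. If they give way to one peak near 385 nm in either detergent, suspect ligand loss. Do your mutant comparisons where the twin peaks survive, confirm with electron paramagnetic resonance, and publish both spectra.

We do not know how common this is, and no detergent guarantees the native state. That is why you check each new protein.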